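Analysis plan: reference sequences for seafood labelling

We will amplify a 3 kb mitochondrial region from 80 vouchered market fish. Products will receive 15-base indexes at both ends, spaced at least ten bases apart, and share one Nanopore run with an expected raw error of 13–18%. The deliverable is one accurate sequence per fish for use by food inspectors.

Pooled reads are traced to each fish through imperfectly read indexes. Permissive matching can mix fish despite wide index spacing, and four edits may raise consensus error about tenfold. We will therefore require both indexes within two edits and sequence enough to retain at least 100 filtered reads per fish. Samples below 30 will be tried at three edits, then resequenced if still short. Because support for these cutoffs is limited, we will monitor unused index pairs across settings and compare subsampled consensuses with independent references to find where accuracy plateaus.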